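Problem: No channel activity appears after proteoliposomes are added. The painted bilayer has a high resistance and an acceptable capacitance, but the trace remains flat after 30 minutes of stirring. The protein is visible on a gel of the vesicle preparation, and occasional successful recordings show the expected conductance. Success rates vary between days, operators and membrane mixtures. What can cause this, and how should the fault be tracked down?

The likeliest cause is that the vesicles are not fusing. Occasional normal recordings show that some protein is functional, and dependence on operator and lipid is typical of fusion trouble.

Start with the osmotic gradient. Add vesicles to the cis side with about 500 mM KCl cis and 50 to 150 mM trans, and load them with about 400 mM sucrose. Deliver a few microliters close to the aperture while stirring. Include 20 to 30% anionic lipid and plenty of PE, and add 1 to 5 mM calcium if the channel tolerates it. Once a channel appears, perfuse to stop further fusion.

Next, suspect a partly thinned membrane, since acceptable capacitance can hide a large solvent annulus. Aim for at least 0.4 µF/cm², check that gramicidin gives channels in a separate cup, and repaint after 10 to 15 silent minutes.

To separate poor fusion from silent protein, make vesicles containing nystatin and ergosterol, which give a transient current spike on each fusion. No spikes means a fusion problem. Spikes without channels point to empty vesicles, inactive protein or missing activation conditions. Check voltage, ligand and pH on both sides, then use flotation and a flux assay, since a gel band doesn't prove incorporation.

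If fusion stays poor, brush vesicles directly over the aperture or patch giant liposomes. Use single-use aliquots and one written protocol across operators.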